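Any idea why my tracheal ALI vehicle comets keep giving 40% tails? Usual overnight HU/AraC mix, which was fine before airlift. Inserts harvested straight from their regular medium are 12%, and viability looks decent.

My best bet is that the HU/AraC mix is now too strong. The inhibitors stall repair synthesis, so breaks accumulate from background repair even without a test agent, and differentiated airway cultures can tolerate less than the same cells before airlift. Your 12% inserts largely clear the harvest and electrophoresis, and cells can carry plenty of breaks while still looking viable.

Those inserts skipped the whole treatment, though, which leaves three candidates:

- The inhibitor concentration is most likely too high. If you use 1 mM HU and 10 µM AraC, try 0.25 mM and 2.5 µM basolaterally throughout the exposure. That is a starting point for bronchial cultures, so titrate it for your tracheal cells.
- The dosing conditions may be stressful, particularly if you submerge the surface or switch to unsupplemented medium. Use regular ALI medium and dose basolaterally or in a minimal apical volume.
- The vehicle may be contributing. If it is DMSO, use fresh stock and aim for 0.1% or less, counting any added with the inhibitors.

One run should separate these. Compare untouched inserts, mock dosing, vehicle alone, and vehicle with overnight inhibitors at an eighth, a quarter, half and full strength, ideally in duplicate and electrophoresed together. The first step at which the tails jump identifies the cause. If inserts are scarce, start with vehicle alone and quarter strength, since a result near 12% with vehicle alone points straight at the inhibitors.

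Before adopting a weaker mix, check that it still reveals excision repair. Use a modest dose of UVC or 4-nitroquinoline oxide with and without inhibitors, because peroxide breaks DNA directly and won't tell you that. I'd aim for vehicle tails of about 20% or less and a clear inhibitor-dependent increase in the positive control. Keep the harvest quick and the inhibitors in the dissociation and wash solutions, as gaps can close after washout.

If no dilution works, try adding HU/AraC for only the last 2 h or so. Failing that, run without inhibitors and add Fpg if oxidative damage is of interest, accepting that a negative result will say little about bulky adducts.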